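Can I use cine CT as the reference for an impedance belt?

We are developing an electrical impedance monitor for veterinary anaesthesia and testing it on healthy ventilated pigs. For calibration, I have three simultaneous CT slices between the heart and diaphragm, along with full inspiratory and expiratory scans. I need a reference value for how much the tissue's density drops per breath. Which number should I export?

Most people would export inspiration minus expiration from one slice, but that probably understates the tissue's drop. Pig lung there grows denser towards the hila, at about 3 HU/mm, and each inflation slides denser tissue into your slice.

Export that difference minus g × d as well. Get g by regressing your three inspiratory slice means on cranial position, with large vessels and bronchi removed. Get d, the mean caudal shift, by deformably registering the full scans. Other groups' results are mixed and the adjustment is unproven, so compare tracked and stationary regions in those scans before calibrating.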